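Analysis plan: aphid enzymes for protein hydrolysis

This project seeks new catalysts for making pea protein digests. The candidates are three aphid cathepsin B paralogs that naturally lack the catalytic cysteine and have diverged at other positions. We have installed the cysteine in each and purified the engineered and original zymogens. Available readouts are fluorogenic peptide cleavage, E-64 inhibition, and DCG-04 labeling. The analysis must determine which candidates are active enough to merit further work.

The primary comparison will be each mutant's blank-subtracted initial slope against that of its identically processed parent. Because self-digestion could erase activity, we will sample pepsin activation densely from the first minute and assay each stopped sample at once.

Candidates will advance if rates reproducibly increase with processing and concentration, parent and pepsin-only controls remain at background, and gels show surviving processed parent.

Weak E-64 inhibition or absent labeling will not exclude a candidate, since replacing the nucleophile need not repair ligand binding. Precedent for this is sparse, so both properties will be measured for each enzyme.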